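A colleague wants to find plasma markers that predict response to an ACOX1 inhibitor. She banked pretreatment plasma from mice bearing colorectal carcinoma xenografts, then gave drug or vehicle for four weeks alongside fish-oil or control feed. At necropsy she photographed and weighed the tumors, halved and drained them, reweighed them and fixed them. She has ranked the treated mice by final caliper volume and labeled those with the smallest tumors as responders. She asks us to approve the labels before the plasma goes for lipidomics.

A final volume arises from everything that accumulated in a tumor and was not cleared, whether living or dead. With fish-oil feeding, ACOX1 inhibition can remove cancer cells while the mass stays the same size, apparently held up by fluid, necrosis and possibly stroma. Her ranking could therefore label strong responders as failures, mainly on one diet, and every marker would inherit that mistake. Ranking by weight would probably do little better.

The plasma should stay frozen until she has done the following.

1. She should commit to viable cancer burden as the response measure before viewing slides, and disclose that she chose it after seeing the volumes.
2. She should subtract drained from intact weight to record fluid, then gently paraffin-embed complete cross-sections and cut three or more evenly spaced levels.
3. Each level needs pan-keratin, vimentin and nuclear stains, with adjacent H&E to map necrosis.
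4. Above all, she should scan entire sections and score only keratin-positive cells that have intact nuclei and lie outside necrosis. Selected fields miss the damage, and dead debris can retain keratin. Scoring should be blind, with fixed thresholds, skin removed and vimentin-positive, keratin-negative stroma recorded separately.
5. For each mouse, burden equals drained weight × (viable cancer-cell area ÷ total tissue area). The denominator includes necrosis and stroma but omits tears and emptied cavities. Both factors belong in her report.
6. She should verify the scoring by hand in all arms and tabulate lost tissue by group. Discarding ragged sections could remove the very responders she seeks.
7. She should compare drug with vehicle on each diet and test the interaction on log burden. If there is a response to predict, she can then rank mice against their own diet's controls.

How much size misleads is not established. Plotting burden against volume, and examining the composition of discordant tumors, will show whether it did here.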